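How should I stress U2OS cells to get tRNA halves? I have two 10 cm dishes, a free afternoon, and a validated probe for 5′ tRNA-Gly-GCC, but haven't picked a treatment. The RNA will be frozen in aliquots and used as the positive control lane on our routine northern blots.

Best answer: Stressors can make the same product by different routes, which matters whenever you infer the route from the product. Arsenite frees RNases from their inhibitor RNH1 even with the antioxidant N-acetylcysteine present, so it can mislead people studying oxidation. They should use 100 µM menadione for two hours, which is antioxidant-sensitive and both frees the RNases and inhibits the RTCB ligase. Peroxide does only the latter, giving few halves.

Your control lane, though, only has to contain halves, and says nothing about their cause. The customary treatment is fine. Give the cells 500 µM sodium arsenite for two hours and extract the RNA. Expect a modest band, around 1–2% of the tRNA. Labs report mixed results, so look for that band on your first blot, then use the aliquots as planned.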